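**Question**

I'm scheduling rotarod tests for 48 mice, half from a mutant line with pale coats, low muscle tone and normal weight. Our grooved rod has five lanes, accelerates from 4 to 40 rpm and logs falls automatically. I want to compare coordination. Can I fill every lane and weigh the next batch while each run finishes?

**Best answer**

That schedule leaves you one number per trial, with two behaviors inside it. Anything extra that feeds a measurement can masquerade as the thing measured. In ion-conductance microscopy, surface charge changes how high the probe hovers, and so gets mistaken for thickness.

Your extra is time spent gripping the rod and revolving with it. Low-tone mutants could walk just as long, drop sooner and be wrongly called uncoordinated. Ending trials at the first revolution could lose that phenotype altogether.

Fill the lanes only if you film them, and otherwise run as few mice as you can watch. Allow the full 300 seconds per trial, recording first passive rotation, rotation count and fall. Then see where the genotypes separate: during walking suggests coordination, and afterward suggests holding on.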